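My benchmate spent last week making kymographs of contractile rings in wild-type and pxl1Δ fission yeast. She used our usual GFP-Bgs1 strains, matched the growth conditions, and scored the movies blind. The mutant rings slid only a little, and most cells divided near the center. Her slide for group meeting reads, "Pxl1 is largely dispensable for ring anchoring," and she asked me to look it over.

The headline should change. GFP-Bgs1 partially rescues sliding and septation in pxl1Δ, and reportedly helps an rng2 mutant as well. Wild-type rings already stay put, so the shared tag narrows the gap. Her slide should say that Pxl1 contributes and that this GFP-Bgs1 measurement probably understates how much. Next, she should stain both genotypes, with and without the tag, using Calcofluor White and count septa more than 10% of cell length off center. The untagged pair gives the effect to report, and comparing the pairs shows how much her construct hides.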